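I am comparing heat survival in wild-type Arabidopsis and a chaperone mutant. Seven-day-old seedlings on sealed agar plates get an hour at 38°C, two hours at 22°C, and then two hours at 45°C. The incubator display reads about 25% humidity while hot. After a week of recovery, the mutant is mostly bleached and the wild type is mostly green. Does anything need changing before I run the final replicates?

You can keep your protocol. Dry chamber air distorts heat tolerance when potted Arabidopsis grows for weeks above about 32°C, and that work calls for at least 80% humidity. Your seedlings spend only hours in the heat, inside sealed plates where the agar keeps the air nearly saturated, so the incubator's reading does not describe their surroundings.

Sow both genotypes on each plate, include unheated plates, and verify the agar temperature. Score green seedlings with new leaves across independent runs, and read a consistent difference as reduced heat tolerance in the mutant.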